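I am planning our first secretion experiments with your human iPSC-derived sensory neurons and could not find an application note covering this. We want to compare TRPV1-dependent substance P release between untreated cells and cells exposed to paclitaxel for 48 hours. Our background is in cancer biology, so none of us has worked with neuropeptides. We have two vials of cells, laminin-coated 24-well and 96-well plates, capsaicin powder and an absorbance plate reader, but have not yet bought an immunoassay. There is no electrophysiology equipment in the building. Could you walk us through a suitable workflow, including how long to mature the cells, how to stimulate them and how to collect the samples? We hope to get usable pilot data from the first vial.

I would use the 96-well plate and first establish that capsaicin releases measurable substance P, since TRPV1 expression and peptide yield can be low in iPSC-derived neurons. Buy a competitive colorimetric substance P ELISA sensitive to about 10 pg/mL.

- Plate around 50,000 cells per well and mature for five to six weeks with NGF, gently changing half the medium two or three times weekly. Test spare wells at week four.
- Treat four to six wells per condition with 100 nM paclitaxel or matched DMSO for 48 hours, then photograph the neurites.
- Prepare 10 mM capsaicin in DMSO, weighing the irritant powder in a fume hood.
- Wash gently with 37°C HEPES-buffered saline containing 2 mM calcium, 0.1% BSA and 10 µM thiorphan to limit degradation. Use this buffer for standards too.
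- Collect a 10-minute baseline in 120 µL, then 10 minutes in 1 µM capsaicin. Include vehicle, capsaicin plus 10 µM capsazepine (also preincubated), and 50 mM KCl wells.
- Chill samples in low-binding tubes, spin and freeze at −80°C.
- Lyse the cells and express release as a percentage of total substance P, because paclitaxel can change peptide stores.

If only KCl works, mature longer. If neither works, check the lysates, then pool and concentrate samples or try CGRP, which is often more abundant. Save the second vial until detection works.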